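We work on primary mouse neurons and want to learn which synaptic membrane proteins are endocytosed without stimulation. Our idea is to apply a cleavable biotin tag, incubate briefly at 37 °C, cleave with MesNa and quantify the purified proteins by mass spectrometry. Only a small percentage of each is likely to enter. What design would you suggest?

Most people would start by inspecting stripped neurons under a confocal microscope and trusting a dark surface. Yet a 2% remainder of surface tag is barely visible, and it doubles the apparent uptake of a protein that internalizes 2%.

How much remains is different in different labs, so quantify it in your neurons. Compare stripped cultures that were never warmed with warmed, stripped ones, correcting both for unlabeled background and expressing them against a cold, unstripped total. The first value is your residual, and the difference estimates uptake.

Unless the residual is trivial beside your slowest proteins' uptake, mask it after stripping and quenching. Use 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA for 30 minutes at 0–4 °C, then wash extensively before reductant-free lysis. The evidence comes from HeLa cells and doesn't extend through purification, so confirm that background shrinks while the difference persists. If background won't budge, look for damaged neurons or accidental warming.

Whatever you find, run identically treated, never-warmed cultures through the spectrometer and subtract their peptide areas protein by protein.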